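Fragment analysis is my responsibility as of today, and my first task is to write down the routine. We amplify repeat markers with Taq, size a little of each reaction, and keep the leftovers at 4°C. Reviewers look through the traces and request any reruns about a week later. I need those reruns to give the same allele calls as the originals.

I cannot assume those leftovers are finished reacting. Even cold, Taq may add one more base beyond the A-tail, building a longer peak that could ultimately displace the real one. Pushing tailing harder with more enzyme or extension time would only encourage it. So I will have everyone take their first aliquot and immediately mix the rest with three volumes of formamide, or freeze it at −20°C. Our mix might be unaffected, which I can check by comparing week-old treated and untreated portions against their original traces. Anything shifted gets reamplified.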